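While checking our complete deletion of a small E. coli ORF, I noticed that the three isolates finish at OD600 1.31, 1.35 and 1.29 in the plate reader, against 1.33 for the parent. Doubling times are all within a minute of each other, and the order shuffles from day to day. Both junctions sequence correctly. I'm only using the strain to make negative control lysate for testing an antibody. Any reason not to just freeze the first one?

No, go ahead and freeze the first one. Those differences are ordinary plate reader scatter, as the shuffling order suggests, and both junctions are correct.

Mix a fresh overnight culture with sterile glycerol to 15 to 20% final and store it at minus 80 °C, ideally in two vials. You can pellet the rest for your first lysate if the protein is expressed in stationary phase.

For the antibody test, grow the parent and deletion under the same conditions, harvest at the same OD and load equal amounts side by side. Since the protein is small, use a Tricine gel, a 0.2 µm membrane and a short transfer so that you don't lose the parent's band.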